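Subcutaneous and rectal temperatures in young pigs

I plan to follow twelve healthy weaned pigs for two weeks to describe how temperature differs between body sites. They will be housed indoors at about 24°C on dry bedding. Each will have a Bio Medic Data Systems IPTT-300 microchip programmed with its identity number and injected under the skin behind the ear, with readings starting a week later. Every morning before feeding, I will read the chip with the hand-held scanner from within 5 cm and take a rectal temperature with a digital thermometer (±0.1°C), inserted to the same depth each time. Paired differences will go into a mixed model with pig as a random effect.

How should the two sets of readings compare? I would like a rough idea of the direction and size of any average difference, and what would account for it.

I start with where each sensor sits. The rectal probe is close to core temperature, while the chip lies just under skin that is losing heat to air about 15°C cooler. Young pigs have little hair or fat, so I expect a real gradient.

Could chip error create a gap of a degree by itself? These chips are factory calibrated, and I would expect errors of roughly a few tenths of a degree in this range. Random noise will shrink over fourteen mornings, and individual chip offsets will partly cancel across twelve pigs. A shared bias would remain, but it would have to be several times the likely error to explain the gap. A water-bath check before implantation would quantify it. Inflammation could warm the site, but should largely have settled after a week.

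I therefore expect the chips to read lower by roughly 1°C on average, plausibly 0.5–1.5°C, with rectal values around 39–39.5°C and chip values around 38–38.5°C. The difference will mainly reflect cooler peripheral tissue. Implant depth, skin blood flow and recent huddling will make it vary between pigs and days, and your mixed model suits that, although its pig effect will also include each chip's own offset.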